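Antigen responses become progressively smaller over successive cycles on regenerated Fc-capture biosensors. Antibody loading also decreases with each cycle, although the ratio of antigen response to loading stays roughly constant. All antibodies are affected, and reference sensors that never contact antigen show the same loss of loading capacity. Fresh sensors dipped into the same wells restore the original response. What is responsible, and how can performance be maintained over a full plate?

The regeneration step is most likely damaging the capture layer, with each acid exposure inactivating some binding sites. The constant response ratio shows that captured antibody remains active, fresh sensors rule out sample deterioration, and the references exclude antigen carryover.

Incomplete antibody removal can also reduce capacity, so check the unaligned traces. A post-regeneration baseline that climbs suggests residual antibody, while a flat or falling one favors damage. To confirm, regenerate an unloaded sensor ten times and compare its loading with a fresh one.

- For damage, use the mildest treatment that strips the antibody. Start with three 5 second dips in 10 mM glycine, alternating with neutral buffer, and compare pH 1.7, 2.0 and 2.3 over your planned number of cycles.
- For incomplete stripping, add one or two dips or try pH 1.5, and load less antibody.
- Precondition sensors with the same regeneration routine before the first sample, since the earliest cycles often change capacity most.
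- Load to a fixed threshold of around 0.5 to 1 nm, allowing extra time in later cycles.
- Repeat a control antibody every few cycles, and replace sensors when its fixed-time loading drops by about 20%.

If no condition lasts the whole plate, program a fresh sensor set partway through. Your existing kinetics are probably usable wherever signal is adequate, provided you fit Rmax separately for each cycle.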